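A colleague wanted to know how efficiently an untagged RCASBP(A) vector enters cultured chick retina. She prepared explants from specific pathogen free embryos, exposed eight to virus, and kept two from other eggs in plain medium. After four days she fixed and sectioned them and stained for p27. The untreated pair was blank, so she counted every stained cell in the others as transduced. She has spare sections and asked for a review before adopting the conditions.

The counts may be too high. Nearly all chickens carry endogenous proviruses, and some of these make Gag, including p27, even in certified flocks. Expression differs among flockmates and can form small clusters resembling infected clones. Her two blank explants therefore say little about tissue from other eggs. Adding p19 would not help, because the two proteins are expressed together.

She should recount using the envelope protein gp85, since her vector is subgroup A and the endogenous loci are subgroup E. She can incubate paraformaldehyde-fixed cryosections overnight at 4°C with chicken anti-subgroup A serum, starting at 1:5000, and detect it with fluorescent anti-chicken IgY. Evidence for this serum is thin, and the frequency of background Gag in explants is unknown, so she should titrate on known infected and untreated tissue and include a secondary-only slide. Untreated tissue that stains for Gag should be envelope-negative. If no serum is available, an in situ probe against the subgroup-specific regions of gp85 will serve. Efficiency is then envelope-positive cells divided by all cells counted.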